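A honeybee extends its proboscis when it smells something it associates with sugar. I've been reading that, after training on a blend, bees can respond equally to all the components until these are diluted, when the best-learnt one stands out. Concentrated odour probably gets a response out of even a poor memory.

Something similar happens with Borrelia. A mutant that colonises badly can reach the same numbers as its parent in immunodeficient mice, yet fall far behind when the inoculum is tenfold smaller. At the larger dose, both probably run up against a limit on bacterial burden.

The biology is unrelated, but in each case an undemanding test makes unequal performers tie. Now for tomorrow's job.

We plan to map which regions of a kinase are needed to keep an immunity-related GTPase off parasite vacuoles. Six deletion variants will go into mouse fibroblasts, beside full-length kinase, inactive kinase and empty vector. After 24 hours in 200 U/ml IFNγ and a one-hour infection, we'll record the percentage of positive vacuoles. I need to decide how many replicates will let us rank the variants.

A replicate calculation assumes that the readout moves with activity, and one strong stimulus followed by a binary score may flatten it. The IFNγ is my concentrated odour or large inoculum, probably providing more GTPase than any variant can handle. Calling a vacuole positive is like watching the proboscis. Even full-length kinase could tie with empty vector, leaving nothing to rank, and extra replicates would only make the tie more precise.

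Lowering the dose is just half of my remedy, because counts can miss a large fall in protein per vacuole even when induction no longer masks it. I'll first titrate IFNγ down to 0.1 U/ml, looking for the lowest reliable loading, perhaps near 0.3. There I'll compare full-length and inactive kinase, measuring background-subtracted intensity on 20–40 vacuoles per condition, chosen by phase contrast. The size of that gap, and its variation between independent pilot runs, will set the number of replicates.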